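Dear colleague,

A cancer biologist would naturally assume that cells given full serum in a colony assay will behave as well-fed cells. Yet several days of reduced serum beforehand can nearly abolish a line's growth in soft agar. The cause is unknown, but restoring serum doesn't wipe the slate clean.

Fish physiologists meet something similar. Killifish kept and tested warm, then held cold for weeks, still tolerate more heat than fish tested cold first. Possibly they adjust slowly, or the heat trials harden them. In both cases, a measurement credited to present conditions partly belongs to previous ones. That brings me to your plan.

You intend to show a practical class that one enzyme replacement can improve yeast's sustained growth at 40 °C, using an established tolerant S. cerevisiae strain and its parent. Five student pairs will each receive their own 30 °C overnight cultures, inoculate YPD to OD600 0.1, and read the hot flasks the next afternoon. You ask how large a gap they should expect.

Their cultures will have only just changed surroundings, and may still reflect the old ones. The cool overnight is your low-serum dish or warm tank, and the first hot flask is your assay. The resemblance needn't mean a common mechanism, and it can't give us the size of the gap. What is known for yeast, on limited evidence, is that a real advantage can be undetectable for a day or two, perhaps because both strains begin with enzymes and membranes made at 30 °C. So be prepared for no gap, and a class persuaded that the replacement does nothing.

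Start a week ahead instead. Grow five lineages of each strain at 40 °C, recording density and diluting to OD600 0.1 in fresh YPD every 24 hours. After about seven passages, check that both strains have levelled off, and continue if they haven't. Then give each pair one lineage of each strain, straight from the heat, for their 24-hour comparison.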